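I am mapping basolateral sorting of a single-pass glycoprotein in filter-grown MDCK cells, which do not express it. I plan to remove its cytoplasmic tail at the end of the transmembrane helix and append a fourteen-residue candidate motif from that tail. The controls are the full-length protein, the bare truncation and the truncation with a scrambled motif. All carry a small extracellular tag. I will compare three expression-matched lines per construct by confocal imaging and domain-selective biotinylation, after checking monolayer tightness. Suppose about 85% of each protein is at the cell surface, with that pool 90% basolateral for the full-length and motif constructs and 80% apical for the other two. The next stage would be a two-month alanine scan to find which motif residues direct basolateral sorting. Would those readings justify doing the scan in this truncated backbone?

The figure of 85% at the surface matters as much as the polarity. Cutting a tail flush with the membrane can strand a protein in the endoplasmic reticulum, and a striking basolateral percentage could then describe a small minority that escaped. Your constructs would all be mostly at the surface, to the same extent as the full-length protein, so that explanation fails.

Leaky monolayers or unequal access for biotin could distort the ratios, but you check tightness and have imaging as an independent measure. Three expression-matched lines make clonal quirks and saturated sorting machinery unlikely. The tag is common to every construct, and there is no endogenous copy to pair with the truncation and escort it.

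Could any fourteen residues restore polarity just by giving the helix a tail? The scramble has the same length and composition, yet behaves like the bare truncation. The effect therefore depends on sequence, and the span from 20% to 90% basolateral leaves room to detect partial defects. The motif does sit in a new position, so its key residues might matter less in the intact tail, but matching the full-length distribution is good grounds for studying it here.

What remains open is how the protein becomes basolateral. Both methods measure its accumulated distribution, which could arise from direct delivery or from delivery to both sides followed by rapid apical removal. In the second case, your scan would identify residues governing retention or sorting after endocytosis. That would change how you describe the hits, but they would still be the residues through which this motif polarises the protein. Only a claim about direct delivery from the Golgi would need a pulse-chase.

So yes, those readings would justify the scan in this backbone, and I would start it with good confidence. When you have the critical substitutions, put those few into the full-length protein to confirm that they matter in their native setting.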